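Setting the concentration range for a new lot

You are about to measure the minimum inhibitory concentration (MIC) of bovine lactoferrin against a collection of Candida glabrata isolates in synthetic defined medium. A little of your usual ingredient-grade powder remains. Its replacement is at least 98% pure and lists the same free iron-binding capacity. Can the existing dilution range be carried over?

The grade has changed, and matching iron-binding capacity does not make two grades equally potent. A highly pure product's MIC can sit around eightfold above a dairy powder's even after identical depletion, enough to push endpoints off your plate. Few products underlie this observation, so test yours.

First, run old and new lots side by side in replicate on one of your isolates. Measurable MICs that agree within replicate variation mean you can record the lot and keep the range. If they clearly differ, continue as follows.

1. Reserve an untreated portion of each.
2. Deplete another by dialysing for 24 hours against pH 3 citrate and 24 hours against water.
3. Load a third with ferric nitrilotriacetate, two irons per protein, for 1 hour at pH 7.4, then dialyse against water for 48 hours.
4. Remeasure protein, measure iron by ICP-MS, and assay all portions together.

Recovery of the weaker lot that closes the gap implicates iron. A gap persisting at similarly low saturation indicates another, unidentified difference. Choose the lot and range from the measured MICs.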